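A negative result tells you that a feature was not detected, though its usual owner may still be present. In food safety laboratories, a PCR for one gene is used to identify a Listeria lineage. Some members lack that gene despite being otherwise almost identical, and are wrongly ruled out.

In developing mouse ovaries, bridges between germ cells are counted by staining a protein that they acquire gradually. Many new bridges remain dark, so early cells seem less connected than they are. Each marker covers only part of its intended population.

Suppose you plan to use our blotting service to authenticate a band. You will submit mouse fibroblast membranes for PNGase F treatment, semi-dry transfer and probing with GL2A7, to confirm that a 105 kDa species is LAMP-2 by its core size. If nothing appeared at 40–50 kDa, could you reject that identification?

That would be exclusion on one negative test of a changed target, which is how real members get overlooked. Digested LAMP-2 could be your markerless isolate or unstained bridge, and you would reject a correct identification. Since you create the variant yourself, however, you can compare before and after.

Genuine mouse LAMP-2 can become invisible to GL2A7 after PNGase F. This is not seen everywhere and the cause is unproven, so please submit enough for an enzyme-free mock and a LAMP-1 blot with C54H11. A preserved mock signal with strong, shifted LAMP-1 suggests failed recognition. Decide identity using a second antibody validated on deglycosylated LAMP-2.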